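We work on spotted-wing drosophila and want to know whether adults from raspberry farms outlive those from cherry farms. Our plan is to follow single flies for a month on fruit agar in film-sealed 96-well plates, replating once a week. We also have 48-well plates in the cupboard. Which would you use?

A week under film with moist agar is what catches my eye. In Drosophila melanogaster, such wells collect droplets that seem to kill certain strains, which could make one of your populations look naturally short-lived.

Stay with 96 wells and replate both populations every 2–3 days. Extra space does not solve the problem and may worsen survival late in life.

Your species may respond differently, so first try weekly and frequent replating beside vials for the whole month, including both populations and sexes. Distrust any population gap that frequent replating shrinks.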